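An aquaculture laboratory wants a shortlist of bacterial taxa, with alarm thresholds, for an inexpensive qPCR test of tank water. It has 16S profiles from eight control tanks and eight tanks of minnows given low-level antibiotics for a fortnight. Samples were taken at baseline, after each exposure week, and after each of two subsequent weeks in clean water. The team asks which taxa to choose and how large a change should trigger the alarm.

Write a taxon's expected abundance in treated water as c(t) + a(t)d, where c(t) is the same-day control abundance, d is the full shift, and a(t) is the fraction present.

At low doses, a(t) may need two weeks to approach one. Water exchange can plausibly return it near zero within a week of washout, even while skin remains altered.

Pooling dates estimates d multiplied by the mean of a(t). If only one of four dates carries the shift, the estimate is d/4. Markers then look weak, and thresholds sit too near control values.

Positives must therefore be chosen by divergence before taxa are ranked. In training tanks, calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA within each date, which removes shared drift in c(t). Keep as positives those dates whose treated-to-control distances clearly exceed control-to-control and baseline distances. Label control-like washout dates "no detectable disturbance" and omit ambiguous ones.

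Rank taxa on that contrast, then calibrate qPCR thresholds with those labels. Because evidence on timing is sparse, check the rise and fall in held-out tanks.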